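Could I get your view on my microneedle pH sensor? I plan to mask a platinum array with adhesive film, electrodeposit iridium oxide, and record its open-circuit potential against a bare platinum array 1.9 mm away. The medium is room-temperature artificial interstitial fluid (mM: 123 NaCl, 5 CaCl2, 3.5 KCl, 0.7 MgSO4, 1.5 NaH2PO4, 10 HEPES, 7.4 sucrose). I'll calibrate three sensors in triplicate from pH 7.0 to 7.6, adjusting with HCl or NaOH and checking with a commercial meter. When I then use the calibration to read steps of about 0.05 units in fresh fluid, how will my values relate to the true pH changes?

Your values won't reliably track the true changes, and steps of 0.05 will probably be lost in drift. The trouble is the bare platinum reference.

Open-circuit potential is the difference between two electrodes, so one has to hold still. Iridium oxide should move by roughly 60 to 75 mV per pH unit, making each step about 3 to 4 mV. But platinum's potential in aerated fluid is set by its surface oxide and oxygen reactions, which involve protons. It therefore shifts in the same direction, often by tens of millivolts per unit, cancelling much of your signal.

Could calibration absorb that? It could if the remaining slope were stable, but nothing in your fluid firmly fixes platinum's potential. Oxygen, adsorption and surface history can move it by several millivolts or more, especially on transfer to fresh fluid. Triplicates would reveal that scatter without correcting it.

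I'd make the second array silver/silver chloride, which your roughly 137 mM chloride will hold steady, and check it against a commercial reference before calibrating.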